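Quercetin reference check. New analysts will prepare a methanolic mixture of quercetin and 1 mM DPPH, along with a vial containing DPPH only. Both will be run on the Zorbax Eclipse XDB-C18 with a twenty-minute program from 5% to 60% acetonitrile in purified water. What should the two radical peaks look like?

Both may be small, or even missing. This water-rich, unbuffered program converts DPPH to DPPH-H, and sometimes consumes the entire 1 mM peak. Establish how the reagent behaves before crediting quercetin.

1. Prepare eluents free of acetic acid, since it degrades even 2.5 mM DPPH.
2. Run fresh 1 mM DPPH by the program and by isocratic 60% acetonitrile. Match injection volume and flow so that only elution differs.
3. Integrate radical at 517 nm and DPPH-H at 330 nm, because conversion shows as less of the first and more of the second under the gradient. Keep 1 mM if areas and ratios match.
4. If conversion appears, run 0.5–2.5 mM DPPH by the program to find where the radical/DPPH-H ratio levels off. Expect roughly 2 mM, and verify that the detector is unsaturated.
5. Try a final 2.5 mM if that holds, repeating step 2 to confirm the improvement.
6. Report quercetin's inhibition against DPPH alone at the chosen concentration on the same program, because the gradient affects the control too.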